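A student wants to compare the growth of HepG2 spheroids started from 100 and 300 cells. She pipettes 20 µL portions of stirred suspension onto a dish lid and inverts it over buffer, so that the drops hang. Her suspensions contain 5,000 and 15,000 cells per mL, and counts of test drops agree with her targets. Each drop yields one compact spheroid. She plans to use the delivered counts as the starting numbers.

Question 1. When can a culture well make the delivered count overstate a spheroid's starting number?

Answer. This can happen when agarose microwells are damaged as a solid mold is removed, even a polished or coated one. The roughened walls can retain a sizable share of cells for days, perhaps up to half, without any adhesion. In those wells, one images from rim to bottom and subtracts the cells left outside the aggregate.

Question 2. Does that concern apply to her cultures?

Answer. It does not, because her cells are in hanging drops. They sink toward the lowest point of a smooth boundary between liquid and air. There is no molded gel wall for them to lodge on, so her plan is reasonable.

Question 3. How should she calculate and report the numbers?

Answer. She should multiply concentration by volume as usual. A 0.020 mL drop holds 100 cells at 5,000 per mL and 300 at 15,000 per mL. She reports these as cells seeded per drop, gives the variation among test drops, and proceeds with her growth comparison.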